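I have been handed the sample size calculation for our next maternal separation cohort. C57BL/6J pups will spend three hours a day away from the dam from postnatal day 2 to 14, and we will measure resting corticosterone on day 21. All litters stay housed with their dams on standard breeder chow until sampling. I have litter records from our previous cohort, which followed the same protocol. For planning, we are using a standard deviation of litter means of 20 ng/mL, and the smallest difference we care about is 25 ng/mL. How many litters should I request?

These pups stay with their dams until sampling, so both groups have milk and complete chow throughout. That settles the one concern I would have about reusing earlier numbers.

The concern arises when pups are weaned around day 14 and depend on a replacement food. Recovery gel that is low in protein and lacks vitamins can reduce weight and raise corticosterone, while moistened chow can leave both near normal. An effect obtained on gel then says little about a cohort on chow. We have no early weaning and no replacement food, and our previous cohort was fed identically. I can do the ordinary calculation without a diet pilot or extra feeding groups.

First, I will treat the litter as the experimental unit, because whole litters receive the treatment and littermates are not independent. Our planning standard deviation already refers to litter means. I will sample the same number of pups per litter as before so that it still applies.

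Second, for 80% power at two-sided α = 0.05, litters per group are approximately 16 × (SD/difference)². That gives 16 × (20/25)² = 10.24, which I round up to 11. I will request 22 litters, plus our usual allowance for losses.

Third, I will randomize litters to separation or normal rearing, spreading both groups across birth dates. We will sample males and females from each litter, at the same time of day and promptly after disturbing the cage. Samples from both groups will go on every assay plate, and we will record weights as usual.

Finally, I will compare litter means between groups and report the difference with its 95% confidence interval. The calculation does not promise a rise, but it gives us a reasonable chance of detecting one of the size we care about. I can send the request today.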